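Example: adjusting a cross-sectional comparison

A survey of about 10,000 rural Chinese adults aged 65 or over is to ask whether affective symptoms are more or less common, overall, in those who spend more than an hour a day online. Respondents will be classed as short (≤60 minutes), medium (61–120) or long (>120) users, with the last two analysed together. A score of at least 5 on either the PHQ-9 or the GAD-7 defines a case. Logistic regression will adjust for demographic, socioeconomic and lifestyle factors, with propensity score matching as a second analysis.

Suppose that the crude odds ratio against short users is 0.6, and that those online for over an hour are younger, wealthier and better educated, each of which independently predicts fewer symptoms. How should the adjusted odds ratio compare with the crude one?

Each of these differences pushes the crude comparison in the same direction. Those online for over an hour are younger, wealthier and better educated, so they would have fewer symptoms even if internet use were irrelevant. The crude odds ratio of 0.6 includes that advantage, and comparing people of similar age, wealth and education removes it.

Odds ratios can also move slightly away from 1 when predictors of the outcome are added to a logistic model, even without confounding. That shift is usually small unless the predictors are very strong, and it is unlikely to outweigh three confounders acting together.

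How far the estimate moves depends on how much the groups differ and how strongly each factor predicts symptoms. An inverse association may remain, disappear or, with strong enough confounding, reverse. Propensity score matching on the same variables should shift the estimate in the same direction.

The adjusted odds ratio should therefore be higher than 0.6, most likely lying closer to 1.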